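A materials chemist would naturally expect peptide fibres to link up best under light when driven to assemble most strongly. Acidifying them to force assembly can instead reduce linking, probably by spoiling the packing that the reaction needs.

Our protein-production users meet a similar limit when breaking bacteria with ultrasound. Excess energy gives an extract that makes less protein, possibly because interfering material is released. In each, a moderate treatment wins.

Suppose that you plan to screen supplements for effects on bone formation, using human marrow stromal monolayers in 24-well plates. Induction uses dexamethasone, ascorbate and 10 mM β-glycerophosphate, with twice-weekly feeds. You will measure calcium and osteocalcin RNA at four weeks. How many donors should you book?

Your baseline uses an uncompared high dose, where stronger drive can yield poorer product. Phosphate is your acid or ultrasound, and precipitation could create false hits that replication would only reinforce. Separately, phosphate liberated from β-glycerophosphate changes with donor, culture age and feeding, and itself moves osteocalcin, confounding your variance estimate.

Experience differs between laboratories, so we recommend a pilot before booking. Substitute 3 mM sodium phosphate, pH 7.4, and include induced wells without added phosphate for RNA. Confirm steady phosphate in spent medium. Assay acid extracts colorimetrically for a molar calcium-to-phosphate ratio near 1.63, then calculate donor numbers from that pilot's variation.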